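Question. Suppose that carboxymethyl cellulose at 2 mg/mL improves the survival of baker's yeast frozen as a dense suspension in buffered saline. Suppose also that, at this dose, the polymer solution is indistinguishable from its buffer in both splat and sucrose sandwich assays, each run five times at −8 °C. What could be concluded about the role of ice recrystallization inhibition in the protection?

Model answer. Both assays leave out the same part of the real system. Methods that share an omission will agree in missing any effect that depends on it, so their agreement offers no reassurance on that point.

Neither contains yeast. Cells can matter: hyaluronate can inhibit recrystallization among sheep red cells while appearing inactive without them. Whether yeast affects this polymer similarly is unknown, but if so, both assays would give falsely negative accounts of the suspension.

One can conclude only that the polymer alone shows no detectable inhibition. Before rejecting the mechanism, repeat both assays on buffer, polymer, yeast, and polymer plus yeast, with washed cells matched at the freezing density and at least three independent replicates. Smaller grains with the combination than with yeast alone would keep the mechanism in contention, while no difference would greatly strengthen the case against it.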